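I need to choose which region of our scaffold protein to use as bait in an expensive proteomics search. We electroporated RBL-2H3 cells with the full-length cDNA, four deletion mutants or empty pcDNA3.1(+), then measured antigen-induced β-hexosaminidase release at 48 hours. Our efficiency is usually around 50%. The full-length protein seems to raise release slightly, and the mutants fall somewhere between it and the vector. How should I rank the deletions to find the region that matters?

Your ranking depends on a clear gap between full-length protein and vector. Half the cells in each well secrete without expressing your construct, which roughly halves that gap and every difference among the mutants. Rescaling the numbers would enlarge the noise too. Repeat the comparison after one day of G418, which can raise the expressing fraction to nearly nine in ten without the wait for stable lines.

1. Verify that all six plasmids retain the mammalian neomycin-resistance cassette.
2. Pilot the schedule below with an EGFP plasmid carrying that cassette, since the evidence covers only one laboratory, line and dose. At 48 hours, measure the positive fraction of live cells by flow cytometry without drug (p) and with it (q). Relative yield is about p/q if positive cells are unharmed, but count the survivors. Titrate G418 over the same window if enrichment is weak.
3. Electroporate about 6 million cells in 600 µl DMEM with 25–50 µg plasmid, starting at 250 V and 950 µF. Prepare at least double your normal cell number, and include Munc13-4 as a known enhancer.
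4. Grow the cells in complete medium without G418 for 24 hours.
5. Give every culture, including the vector control, 0.6 mg/ml G418 for the following 24 hours.
6. Wash away dead cells, replate equal viable numbers, sensitize with IgE and challenge with antigen.
7. Calculate release as supernatant activity/(supernatant activity + lysate activity). Measure spontaneous release for each construct. Selected controls should still respond to antigen and typically release under 3% without it.
8. Blot equal amounts of lysate protein to confirm that selection increased the product and that the mutants are comparably expressed.

Choose your bait from a region whose deletion reproducibly removes the enhancement despite good expression. If the full-length protein still resembles the vector while Munc13-4 works, this assay cannot guide the choice.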